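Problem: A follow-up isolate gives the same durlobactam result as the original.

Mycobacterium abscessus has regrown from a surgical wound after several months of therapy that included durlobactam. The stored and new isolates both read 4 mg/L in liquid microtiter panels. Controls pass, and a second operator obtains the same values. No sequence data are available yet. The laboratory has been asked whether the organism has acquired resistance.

Possible cause: Broth can conceal acquired durlobactam resistance in this species. PonA1 loss may leave the broth MIC unchanged while raising the agar MIC more than sixteenfold. Passing controls and repeat runs do not rule this out.

Action: Measure both MICs by agar dilution.

1. Fill 48-well plates with Middlebrook 7H10 containing doubling concentrations from about 1 to at least 128 mg/L. Include drug-free wells.
2. Spot 15 µL of each isolate and a susceptible reference, all at OD600 0.05.
3. Incubate for five days at a locally validated temperature, such as 37 °C.
4. Record the lowest concentration without visible growth, using preset rules for haze and stray colonies. Expect the type strain near 8 mg/L.
5. Treat a new-to-stored ratio of four or more, independently repeated, as reduced susceptibility.
6. Sequence shifted pairs to confirm relatedness and examine ponA1. An intact gene does not exclude resistance.

Reporting: Until then, state that resistance has not been excluded. The threshold is provisional, and its meaning for treatment is unknown.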